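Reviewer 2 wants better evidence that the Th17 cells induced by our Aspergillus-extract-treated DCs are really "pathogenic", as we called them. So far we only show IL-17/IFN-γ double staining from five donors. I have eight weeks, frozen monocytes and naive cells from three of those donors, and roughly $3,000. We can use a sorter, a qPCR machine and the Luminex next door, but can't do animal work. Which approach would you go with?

I'd sort the IL-17 producers and profile them by Luminex and qPCR, which ties the evidence to the Th17 cells themselves.

Check your DC priming time too. After dectin-1 stimulation, DCs take many hours to activate TGF-β, which restrains IFN-γ, so adding T cells early can itself favour double producers. Your extract may behave similarly.

1. Spend two weeks ordering reagents and piloting the sort on spare cells. Yield is the main risk, so check that you can recover at least 10,000 IL-17+ cells per condition.

2. In weeks three to five, repeat your co-culture with all three donors. Include unstimulated DCs and a conventional Th17 comparator, such as naive cells given anti-CD3/CD28, TGF-β, IL-6 and IL-21. Pilot that too, since human yields can be poor. If you primed briefly, add flow-only wells comparing 48 hours with your original timing, with and without 20 ng/ml active TGF-β1. If longer priming and TGF-β1 both lower the IFN-γ+ fraction of IL-17+ cells, limit your claim to briefly primed DCs.

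3. Restimulate for three to four hours with PMA/ionomycin, without brefeldin or monensin, and sort live IL-17+ and IL-17-negative cells using a secretion capture assay. Keep them dilute and moving during secretion to prevent cross-labelling.

4. Lyse half for qPCR of IL23R, TBX21, IL1R1, CXCL3, CSF2, RORC, IL10, MAF and PTGDS, plus two reference genes. Culture the rest at equal numbers in 100 µl with anti-CD3/CD28 for 24 to 48 hours.

5. In week six, measure IL-17A, IFN-γ, GM-CSF, TNF and IL-10 on one Luminex plate. Higher IFN-γ, TBX21, IL1R1, CXCL3 and IL23R with lower IL-10, MAF and PTGDS than the comparator would support your claim. Higher GM-CSF is weaker evidence. That leaves two weeks for repeats and writing.

Allow roughly $900 for capture reagents, $900 for Luminex, $500 for qPCR and $700 for culture and sorting, subject to quotes.

If yields are too low, stain for GM-CSF, IL-10 and T-bet within the IL-17+ gate and run Luminex on bulk supernatants, including any saved from the original five donors. If the reviewer explicitly wants function, put sorted-cell supernatants on airway epithelial cells for 24 hours, with and without IL-17 blockade, and measure IL-6 and CXCL8.

Plot each donor individually, since three won't support much statistics. I'd also state the priming time and change the wording to "Th17 cells with a pathogenicity-associated profile". These assays can't show that the cells cause disease, and conceding that may do much to satisfy the reviewer.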